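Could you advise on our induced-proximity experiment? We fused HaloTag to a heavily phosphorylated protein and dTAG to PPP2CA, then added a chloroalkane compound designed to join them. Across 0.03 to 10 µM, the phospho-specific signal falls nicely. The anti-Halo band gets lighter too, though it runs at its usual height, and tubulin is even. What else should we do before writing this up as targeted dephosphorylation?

The lighter anti-Halo band is the important observation, since removing phosphate should preserve total protein. Chloroalkane HaloTag-dTAG compounds can cause dose-dependent loss of their target, which drags the phospho-signal down with it. I would proceed as follows.

1. Express your substrate with active PPP2CA, catalytically dead H118Q or bare dTAG, at comparable levels, and repeat the titration.
2. Report the full substrate smear over tubulin separately from phospho-signal over total substrate. Include lambda-treated lysate as a mobility standard.
3. Claim dephosphorylation only for a shift or ratio decrease that needs both drug and functional enzyme. Weakening in every line means compound-driven depletion.
4. If you find depletion alone, move to bromoTAG and dTAG, trying the non-covalent bridge BDPIC at 100 nM for two hours. TFEB fades without shifting under the Halo chemistry, yet PPP2CA dephosphorylates it promptly with BDPIC. Whether that carries over to your protein is unknown, so rerun the controls.
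5. Support a successful pairing with co-immunoprecipitation, free-ligand competition and washout, then examine endogenous protein and function.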